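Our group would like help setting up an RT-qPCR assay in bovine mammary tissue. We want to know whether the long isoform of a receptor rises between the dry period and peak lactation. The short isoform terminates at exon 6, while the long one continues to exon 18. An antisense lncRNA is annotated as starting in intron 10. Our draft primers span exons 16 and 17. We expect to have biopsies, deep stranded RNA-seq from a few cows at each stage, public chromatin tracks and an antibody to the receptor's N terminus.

Let the RNA-seq decide whether you keep those primers, because they lie downstream of an internal antisense promoter.

At the triadin gene in mouse heart, a separate sense RNA starts beside such a promoter and splices onto the long isoform's remaining exons. Distal primers make the same product from both RNAs, so junction spanning, melt curves, amplicon sequencing and strand-specific reverse transcription offer no protection. This is known from that one locus, and your receptor may or may not have an equivalent.

**Confirm the landmarks.** Check that the short isoform ends at exon 6. Use open chromatin, H3K4me3 and H3K27ac to confirm that the antisense promoter lies in intron 10.

**Inspect both stages.** This is the decisive step. View the reads on the receptor's own strand, with splice junctions displayed. Look near the promoter for a new exon that splices into exon 11 or later but receives no splice from exon 10 or earlier. Such an exon marks a separate start, and the exons it joins must be treated as shared. Check dry and lactating tissue separately, since a change in an internal RNA could imitate the rise you are testing.

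**Check the protein.** Use your N-terminal antibody on a western blot to see, by size, which isoforms each stage makes.

**If the exons are shared, try bridging.** With the promoter in intron 10, put the forward primer in exon 10 and the reverse in exon 11. The internal RNA would lack the first site, and the short isoform lacks both. A pair confined to exons 7–10 is not automatically safe, since it might count transcripts that end early.

**Validate the bridge.** It excludes the internal RNA by design, but still needs testing. Compare a sample that makes the long receptor protein with one that has the internal RNA and no long protein, and see whether the assay distinguishes them.

If well-covered data show no internal sense RNA at either stage, use your exon 16–17 pair. If they show one, base the lactation comparison on the blot and a bridging pair that passes validation.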